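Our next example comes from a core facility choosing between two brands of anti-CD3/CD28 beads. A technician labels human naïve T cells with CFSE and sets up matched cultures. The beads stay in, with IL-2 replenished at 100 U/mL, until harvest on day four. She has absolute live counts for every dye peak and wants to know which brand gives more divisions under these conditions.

Does she need a special medium? That need arises when you withdraw the stimulus and block IL-2 to isolate programmed division. The deprived cells die, so you supply some IL-2 along with the blockers to preserve late measurements.

Her cells, however, have beads and IL-2 throughout, and division driven by both is what she wants to measure. She can analyze the cultures as they are. Divide the count in generation i by 2^i, use the results as weights to average the generation numbers, and compare the two brands.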